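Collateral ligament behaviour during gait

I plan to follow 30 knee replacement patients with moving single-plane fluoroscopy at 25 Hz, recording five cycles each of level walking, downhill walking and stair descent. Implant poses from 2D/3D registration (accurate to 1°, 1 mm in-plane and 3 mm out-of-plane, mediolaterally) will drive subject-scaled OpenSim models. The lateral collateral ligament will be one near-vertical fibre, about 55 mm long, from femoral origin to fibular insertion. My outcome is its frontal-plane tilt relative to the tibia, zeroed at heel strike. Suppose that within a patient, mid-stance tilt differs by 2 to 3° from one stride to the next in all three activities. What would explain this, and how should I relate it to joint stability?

Single-plane fluoroscopy locates an implant well within the image but poorly along the beam, which here is mediolateral. For a near-vertical fibre, that error barely changes length: 3 mm sideways adds only about 0.08 mm to 55 mm. Frontal-plane tilt, however, depends directly on the mediolateral offset between the attachments, and arctan(3/55) is about 3°.

Zeroing at heel strike removes a constant bias, but passes that frame's random error into the whole stride. If the errors at heel strike and mid-stance are independent, the uncertainty could reach roughly 4°.

Your 2 to 3° differences are therefore within what registration error alone could produce, and their similarity across activities fits that explanation. Real variation may be present, but you could not separate it from noise or interpret it as instability.

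Use ligament length change and anteroposterior translation, allowing for their own errors, to assess stability. Averaging five cycles cuts random error roughly in half but discards the stride-to-stride information. Measuring tilt variability itself would need biplane imaging with demonstrated submillimetre mediolateral precision.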